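Must more material give more effect? Ask a microscopist who strings together four copies of a small tag, each meant to glow when it joins a partner fragment. With certain tags, four are hardly brighter than one, probably because their oily residues stick together and shut the partner out.

Or ask a biochemist watching a soapy compound push a fluorescent dye off bacterial lipids. The glow rises with dose and then declines, probably because compound and lipid form clusters that quench the dye. Both people have crowded a self-associating material, and both risk underrating it.

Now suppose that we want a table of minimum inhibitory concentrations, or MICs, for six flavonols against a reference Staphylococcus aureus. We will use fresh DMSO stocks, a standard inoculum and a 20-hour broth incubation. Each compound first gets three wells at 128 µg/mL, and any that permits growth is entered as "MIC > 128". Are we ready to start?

Again we have molecules with little liking for water, examined only under crowded conditions. Our dose corresponds to the number of tags or the amount of soap, and inhibition to the glow. If it falters at high loading, our table understates potency. The microscopist can redesign the tag, but we must keep our molecules, so we follow the biochemist and titrate.

Kaempferol can have an MIC of 32 and still allow full overnight growth at 128. Our entry would be false. Aggregation is plausible but unproven, myricetin can kill without regrowth, and different labs get different answers, so we must check each compound ourselves.

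Lay out doublings from 8 to 512 µg/mL, keeping solvent constant. Skip none, because a window may be only one or two wells wide. Read them all against compound blanks, and report the lowest concentration that reproducibly prevents growth, together with any higher ones that allow it.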